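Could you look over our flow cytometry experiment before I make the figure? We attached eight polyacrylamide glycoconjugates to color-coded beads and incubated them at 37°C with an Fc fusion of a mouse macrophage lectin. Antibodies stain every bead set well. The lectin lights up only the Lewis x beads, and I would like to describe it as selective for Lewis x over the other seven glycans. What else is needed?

A figure made now could make the receptor look more selective than it is. Beads, like wells, display each glycan with a particular spacer, density and carrier. An antibody may recognize that arrangement while your lectin cannot.

Your priority is to prepare all eight glycans as both human serum albumin and polyacrylamide conjugates on beads. Note their structures, spacers and loadings, verify attachment, and titrate the fusion at 37°C and 4°C. Subtract fluorescence from beads bearing the corresponding glycan-free carrier, and rank glycans only within a carrier.

Next, stain cells transfected with the relevant glycosyltransferases against empty-vector cells for supporting evidence. Confirm hits by preincubation with soluble conjugate, beginning around 400 µg/ml, alongside a non-binding conjugate.

Plot the carriers separately. A reproducible, specific hit on just one is presentation-dependent binding. Label a glycan "no detectable binding" only if both forms fail at both temperatures with working controls. If the cells disagree or one form is unavailable, leave that negative unresolved. Direct evidence for carrier effects is limited, so your original pattern may well survive this check.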